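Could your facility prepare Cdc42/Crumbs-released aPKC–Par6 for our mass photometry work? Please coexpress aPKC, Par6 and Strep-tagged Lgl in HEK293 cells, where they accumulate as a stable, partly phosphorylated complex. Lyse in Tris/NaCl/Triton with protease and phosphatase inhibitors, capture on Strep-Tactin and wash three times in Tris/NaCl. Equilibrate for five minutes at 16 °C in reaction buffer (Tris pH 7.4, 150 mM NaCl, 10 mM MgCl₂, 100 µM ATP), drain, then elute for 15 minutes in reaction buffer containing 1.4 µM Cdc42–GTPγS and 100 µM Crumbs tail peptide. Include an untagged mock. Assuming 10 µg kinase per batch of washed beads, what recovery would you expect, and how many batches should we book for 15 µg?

At 10 µg of kinase per batch, two batches would need 75% recovery to supply 15 µg. That depends both on efficient release and on the kinase still being on the beads when elution starts, so I want to follow it through the preceding steps.

The Tris/NaCl washes contain no nucleotide, and the stated amount already allows for them. Next come five minutes with magnesium and ATP, followed by a drain. Equilibrating in elution buffer minus the eluting agent is routine in affinity purification because that buffer normally does nothing to the bound material. Here the beads hold a kinase through its own partly phosphorylated substrate. Supplying MgATP may let it finish phosphorylating Lgl, weakening the interaction and sending aPKC–Par6 into the discarded liquid before Cdc42 and Crumbs arrive.

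Against that, the complex accumulates in cells containing millimolar ATP, so it may really be stalled. But cells also have phosphatases to reset Lgl and keep the partners together for rebinding. Washed beads have lost that resetting, and draining removes whatever dissociates. Neither 16 °C nor 100 µM ATP guarantees protection, since those same conditions are meant to support release over just fifteen minutes. I can't say how large the loss would be, and the untagged mock wouldn't reveal it, but early ATP provides no benefit worth that risk.

Carryover into mass photometry worries me less. Free Cdc42 and the peptide are small, and a concentrated eluate will be diluted substantially to bring the complex to tens of nanomolar.

These facts don't determine a recovery. As written, it could be very low; with the early ATP removed, I would budget on 40%, or 4 µg per batch, purely as an assumption.

Book four batches, equilibrate without ATP, and introduce ATP together with Cdc42–GTPγS and Crumbs. Run one first and measure eluted kinase against gel standards. If it gives about 4 µg or more, process only as many as needed; otherwise, raise the booking to 15 µg divided by that yield, rounded up.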